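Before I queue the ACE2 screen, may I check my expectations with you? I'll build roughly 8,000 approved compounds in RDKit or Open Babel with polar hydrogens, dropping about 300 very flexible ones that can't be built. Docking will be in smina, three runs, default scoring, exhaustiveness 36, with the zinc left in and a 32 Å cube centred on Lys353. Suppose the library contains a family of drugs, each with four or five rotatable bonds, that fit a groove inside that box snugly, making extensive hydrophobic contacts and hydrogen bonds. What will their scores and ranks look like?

Let's follow one of these drugs from structure to score. First we build it in 3D. With four or five rotatable bonds, it won't be among the 300 flexible failures. Its protonation state and ring shapes are then fixed, so a bad starting ring pucker could cost an individual member its fit, but that is unlikely to sink a whole family of ordinary drugs.

Next it enters the box, where the search could miss the groove and leave us a poorer surface pose. A 32 Å cube is fairly large, but we're searching only ten or eleven degrees of freedom, at four and a half times the default exhaustiveness, three times over. All three runs would have to miss a snug, strongly scoring site, which is unlikely. Matching poses and scores within a few tenths of a kcal/mol would confirm convergence.

Finally the pose becomes a number. Default scoring rewards exactly the close packing, hydrophobic contacts and hydrogen bonds we've assumed. The torsion penalty removes roughly a fifth of the raw score, but typical competitors pay much the same. Larger, greasy compounds can outscore our drugs simply by making more contacts, which may take some top places without burying a good fit.

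So we should expect strong, reproducible scores, roughly −8 to −10 kcal/mol depending on size and groove depth, with the family grouped near the top, plausibly within the best few percent to a tenth of the library. We can queue it as planned and read those ranks as predicted fit, with binding still to be measured.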